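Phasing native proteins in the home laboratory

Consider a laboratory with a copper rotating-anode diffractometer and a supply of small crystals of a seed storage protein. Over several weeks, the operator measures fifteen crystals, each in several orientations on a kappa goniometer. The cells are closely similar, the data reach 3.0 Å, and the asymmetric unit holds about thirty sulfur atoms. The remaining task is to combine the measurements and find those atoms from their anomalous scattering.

The choice of merging program can settle the outcome. Sulfur changes Bijvoet pairs by only about 1%, and conventional scaling may leave errors that hide this at any multiplicity. Before discarding crystals or measuring more, give every consistently indexed, unmerged data set to phenix.scale_and_merge, with Friedel mates separate. Its local scaling and anomalous weighting help preserve the differences. Aim for multiplicity in the hundreds and overall I/σ well above 100, as rough guides. Evidence for the advantage is narrow, so compare anomalous correlations and site searches from alternative merges of your own data.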